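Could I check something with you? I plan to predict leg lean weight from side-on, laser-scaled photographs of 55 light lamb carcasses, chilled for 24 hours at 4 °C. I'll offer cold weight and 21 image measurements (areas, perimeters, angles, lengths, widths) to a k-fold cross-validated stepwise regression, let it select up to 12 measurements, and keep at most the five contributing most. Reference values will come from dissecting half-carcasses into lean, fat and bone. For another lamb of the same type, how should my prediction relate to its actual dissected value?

You have the biology on your side here. Among light lambs of one type, leg lean weight largely follows overall size, so cold weight should carry much of the prediction, with leg areas and widths adding some information about conformation. A photograph can't separate muscle from fat, but these carcasses carry little fat, and absolute lean weight is much easier to predict than lean percentage.

I did wonder whether cutting from 12 measurements to five would throw away useful information. For that to matter, the discarded ones would need to explain substantial variation that the retained ones miss. Areas, perimeters, lengths and widths from the same outline overlap heavily with each other and with weight, so that is unlikely. With 55 carcasses, the later additions probably fit mostly noise, and dropping them should cost little or even help, provided you refit the reduced model.

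The other consideration is that choosing among 22 candidates can flatter the cross-validated error if the same folds both select and score the model. That could make your error estimate somewhat optimistic and the chosen measurements unstable. It would only undermine the prediction itself if the apparent relationship were mostly chance, which is implausible with such a strong size signal. Repeating the selection and trimming within each training fold will give you a fairer error figure.

For another lamb of the same type and weight range, chilled and photographed the same way, your prediction should lie close to the dissected value, with no appreciable tendency to run high or low. As a rough estimate, I'd expect typical errors of around 5 to 10% of leg lean weight, with about 95% of lambs falling within twice the properly cross-validated root mean square error. Since your references are half-carcasses, that prediction is for one leg.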